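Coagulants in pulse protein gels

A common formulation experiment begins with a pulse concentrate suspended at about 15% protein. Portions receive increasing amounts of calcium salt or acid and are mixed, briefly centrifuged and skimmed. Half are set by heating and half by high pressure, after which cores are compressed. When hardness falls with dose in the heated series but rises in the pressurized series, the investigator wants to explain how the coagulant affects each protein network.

The coagulant went in before centrifugation. Calcium or acid can turn a concentrated suspension into a weak gel, and a storage modulus (G′) of only 10–100 Pa can hold bubbles through a short spin. Heat merges these into voids, whereas pressure shrinks them. Hardness therefore reflects defects as well as network strength, however closely replicates agree.

Measure G′ of the set gels, since voids generally affect it less than fracture. Use a roughened plate, find the linear range with a strain sweep, and compare at 1 rad/s. Compress matching cores twice to obtain hardness and cohesiveness, the second force area divided by the first. Photograph cut sections from every treatment.

Suspect defects when hardness and cohesiveness fall while G′ holds and voids grow. A weaker network is plausible when G′ and hardness both fall without visible voids. A rise in both supports reinforcement.

The link between voids and softness rests on visual evidence, and coarse aggregation may contribute. Check it by degassing before gently adding coagulant, confirming that voids decrease, and retesting hardness.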